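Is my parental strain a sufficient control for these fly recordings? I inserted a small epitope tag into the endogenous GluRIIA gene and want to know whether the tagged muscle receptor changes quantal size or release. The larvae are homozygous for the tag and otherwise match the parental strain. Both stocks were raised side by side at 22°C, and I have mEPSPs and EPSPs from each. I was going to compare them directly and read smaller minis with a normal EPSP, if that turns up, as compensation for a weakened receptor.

Yes, the parental strain is the right control, and that interpretation is reasonable.

You would need a different baseline if you were expressing the receptor through a muscle Gal4 driver. Such drivers can produce smaller minis and higher quantal content by themselves, especially in warm-reared larvae, which mimics the very pattern you describe. Your receptor is expressed from its own locus, and the tag is the only difference between the stocks, so no driver can be contributing. Likewise, failed compensation is hard to interpret after rearing at about 29°C or above, but your animals grew at 22°C.

You can proceed as planned.

1. Confirm that both groups were recorded from the same muscle in the same saline, and apply the same resting potential criteria. Compare input resistance, because it affects mini amplitude.
2. Find the mean mEPSP and mean EPSP for each junction. Divide the EPSP by the mEPSP to estimate quantal content.
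3. Compare all three measures between stocks, taking account of multiple junctions from one animal, and report confidence intervals.
4. Divide the tagged line's mean mini amplitude by the parental value to get m. Do the same for quantal content to get q.
5. If both ratios are close to 1 with narrow intervals, the tag has little effect on these measures.
6. If m is reduced, compare q with 1/m. Agreement means full compensation, and the EPSP should be unchanged. A q between 1 and 1/m means partial compensation, and a q no greater than 1 means none.

For example, minis at four fifths of the parental size would require a quarter more quanta to preserve the EPSP. If you see that pattern with comparable input resistance, report that the tagged allele reduces quantal size and that release compensates.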